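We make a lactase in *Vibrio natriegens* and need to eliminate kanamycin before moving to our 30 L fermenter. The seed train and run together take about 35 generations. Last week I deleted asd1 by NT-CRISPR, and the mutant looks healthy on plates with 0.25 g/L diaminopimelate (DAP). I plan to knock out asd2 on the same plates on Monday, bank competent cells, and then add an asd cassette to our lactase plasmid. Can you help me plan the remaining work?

Postpone Monday's knockout until the cassette is inside the cells. Your mutant is healthy because asd2 still works. DAP feeding seems not to rescue complete loss of synthesis in this organism, possibly for lack of import, so you would probably have nothing to bank.

1. Confirm that asd2 is the only remaining asd gene.
2. Add constitutively expressed asd1 to the lactase plasmid, excluding the asd2 guide target and homology arms. Check that its origin and marker are compatible with the NT-CRISPR plasmid.
3. Transform your existing mutant with it.
4. Only then delete asd2, selecting for both plasmids on regular salt-supplemented agar without DAP.
5. Edit an empty-vector control on your DAP plates too. Evidence here is thin, and obtaining deletions only with the cassette would support failed rescue in your strain.
6. Establish that both chromosomal copies are absent by sequencing PCR products primed outside the arms. Correct clones will not be DAP-dependent.
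7. Cure the NT-CRISPR plasmid and passage without antibiotics for at least 35 generations. Plate nonselectively and score colonies for the lactase plasmid.

Bank the strain with its plasmid in place.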